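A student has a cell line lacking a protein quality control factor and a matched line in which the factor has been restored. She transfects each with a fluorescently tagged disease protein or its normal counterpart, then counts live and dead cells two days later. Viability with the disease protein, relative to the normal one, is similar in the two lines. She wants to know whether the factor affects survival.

**1. Dividing by the normal protein is customary, so why can it mislead?**

Deficient cells may also die from expressing the normal protein. Numerator and denominator then shrink together, concealing both vulnerability and rescue.

**2. What should she calculate first?**

She should divide the viable fraction for every construct, including the normal protein and the tag alone, by that of the same line given transfection reagent without DNA.

**3. When may a control construct become the denominator?**

It should score near one in every line actually assayed. Otherwise, she reports the reagent-normalised values with the controls alongside.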